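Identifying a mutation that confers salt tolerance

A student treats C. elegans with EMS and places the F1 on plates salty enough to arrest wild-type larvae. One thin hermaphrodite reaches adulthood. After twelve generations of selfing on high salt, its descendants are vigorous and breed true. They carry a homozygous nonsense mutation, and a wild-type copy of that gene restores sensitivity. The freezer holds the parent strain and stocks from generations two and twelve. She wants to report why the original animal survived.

A report naming one gene could omit half the cause. Rescue suggests a recessive loss of function, yet the F1 was heterozygous. It may have survived through a second heterozygous mutation in the same pathway, an interaction called nonallelic noncomplementation. Once selection fixes the allele that suffices when homozygous, a partner in an essential gene becomes dispensable and can be purged.

The student should therefore sequence generation two, unbackcrossed, alongside the parent, and keep heterozygous calls. She should retain missense, nonsense, splice and frameshift changes even if their read fractions fall well below 0.5 or they are missing from generation twelve.

After mapping, she should knock down every candidate by RNAi in wild type on salt, remembering that negatives exclude nothing. She should also recreate the nonsense allele and test both zygosities. If heterozygotes match the founder, one gene is enough. Otherwise, she should compare many double and single heterozygotes at the original salt concentration, keeping lethal alleles balanced. Evidence for partner loss is thin, but survival of only the doubles would support the interaction here.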